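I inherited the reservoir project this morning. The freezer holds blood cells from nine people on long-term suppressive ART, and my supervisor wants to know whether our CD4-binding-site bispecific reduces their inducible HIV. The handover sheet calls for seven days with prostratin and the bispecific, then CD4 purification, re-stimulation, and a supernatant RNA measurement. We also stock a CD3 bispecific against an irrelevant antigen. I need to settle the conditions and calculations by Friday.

My first instinct is to compare the combination with untreated cells. But prostratin activates PKC, and that pretreatment alone may weaken the second response, which I would miscount as killing. Giving prostratin to the control bispecific arm fixes that bias. It still leaves me unable to read a null, though, because the cells our molecule could have removed might already be gone or unresponsive. I need to see what prostratin does by itself in each person, and trying it in two donors won't tell me about the other seven.

So everyone gets four replicated arms: vehicle (V), prostratin (A), prostratin with irrelevant bispecific (C), and prostratin with ours (T). I'll match total bispecific doses and keep antiretrovirals in throughout. After the week, I'll purify CD4 cells and give equal viable numbers three days of re-stimulation, including the vehicle cells.

A/V comes first in the analysis. Before opening T, I'll write down what counts as a drop beyond replicate variation and flag those donors. Next I'll see whether C/A sits near one, as a shift would suggest CD3 effects unrelated to Env. I also need C well clear of the quantification limit. Only then will I take medians, calculate 100 × (1 − T/C), and run a rank test.

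All nine go in the report, together and sorted by flag, with flagged nulls called inconclusive. I'll request more donors in case around half are flagged. That fraction is poorly established, as is the mechanism, so flags will only guide my reading.

If cells run short, I'll sacrifice A and keep V. C/V can stand in, although using C twice lets noise widen the apparent gap between groups. I must also word the conclusion carefully. Less RNA doesn't prove death, and proviruses that first wake at re-stimulation could hide killing that did happen.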